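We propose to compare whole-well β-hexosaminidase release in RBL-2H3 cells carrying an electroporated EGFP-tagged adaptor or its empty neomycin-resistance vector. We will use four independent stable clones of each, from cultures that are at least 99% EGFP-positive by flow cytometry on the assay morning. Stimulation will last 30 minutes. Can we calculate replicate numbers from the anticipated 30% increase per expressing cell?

A peculiar clone is the customary objection, and having four per construct answers it.

Inferring a bulk effect from a per-cell effect also assumes that the manipulation reaches everyone, since unmodified cells drag an average toward baseline. In a half-positive transient culture, 30% would become about 15%. Such cultures benefit from 0.6 mg/ml G418 during hours 24 to 48, which can bring them near 90% positive.

That dilution requires a sizeable nonexpressing population, and your cell-by-cell counts on the day exclude one. Calculate replicates from the full 30%, using your usual variance estimates and the clone as the biological unit. Neither a dilution allowance nor an enrichment step is needed.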